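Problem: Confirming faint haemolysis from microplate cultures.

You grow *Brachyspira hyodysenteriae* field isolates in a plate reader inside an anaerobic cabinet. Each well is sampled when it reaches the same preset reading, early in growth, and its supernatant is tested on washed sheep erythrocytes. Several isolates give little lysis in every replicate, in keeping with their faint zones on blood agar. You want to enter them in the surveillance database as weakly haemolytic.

Add a second, denser harvest before entering any of them. Some strains show strong activity only in denser cultures, so they can look weak on agar and in every early sample. More replicates at the preset reading cannot reveal this.

The working harvest points are OD600 0.25 and 0.55, but well readings depend on fill volume and optics. Run pilot growth curves in your reader to choose an early and a later point. At each, sample independent cultures of the candidates, a strong reference and a known weak control, all matched for density.

Include sterile broth and detergent wells, and calculate percentage lysis as 100 × (sample − broth)/(detergent − broth). Dilute supernatants if lysis saturates. Compare candidates with the reference separately at each harvest, correcting for multiple comparisons and judging gaps against the spread of the controls.

Enter "weak" only for isolates clearly below the reference both times. Enter any that catch up as "strong in capacity, density dependent". No harvest point is a validated threshold, so sample later if activity is still climbing.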